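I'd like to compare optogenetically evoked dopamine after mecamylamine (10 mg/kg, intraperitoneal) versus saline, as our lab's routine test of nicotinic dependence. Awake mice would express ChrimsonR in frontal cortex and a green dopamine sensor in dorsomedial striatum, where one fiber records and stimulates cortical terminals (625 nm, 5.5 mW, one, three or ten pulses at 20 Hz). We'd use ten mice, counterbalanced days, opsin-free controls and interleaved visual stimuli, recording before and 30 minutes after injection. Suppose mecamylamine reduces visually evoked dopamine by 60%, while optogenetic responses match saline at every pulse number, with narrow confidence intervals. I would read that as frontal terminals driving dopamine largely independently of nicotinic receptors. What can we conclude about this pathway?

For an unchanged response to mean nicotinic independence, it has to come from the cortical terminals, the relevant receptors have to be blocked, and the response has to be able to shrink when they are.

Mice can see 625 nm light, so the fiber could itself evoke dopamine, but your opsin-free controls cover that. Counterbalancing and pre-injection recordings handle order and drift, and narrow intervals rule out a large effect lost in noise.

What about the blockade? The 60% fall in the visual response shows that the drug acted somewhere. But nicotinic receptors also operate in the retina, superior colliculus and midbrain, and this dose can affect blood pressure and arousal. That fall therefore doesn't tell us how completely receptors on striatal dopamine axons were blocked.

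Would a partial block show up anyway? Light fires many cortical terminals together, which can synchronize cholinergic interneurons and deliver a large burst of acetylcholine to dopamine axons. That can trigger axonal spikes, a threshold process. If the burst is well above threshold, you could lose many receptors and still get nearly the same release, while a weaker, visually driven input falls substantially.

The single pulse looks like protection against that, but it's still delivered at 5.5 mW. Changing pulse number never weakens the first volley, and later pulses may add little because interneurons pause and receptors desensitize. Even growth from one to ten pulses would only show that the sensor has headroom, since each volley could still exceed threshold. We don't know that this is happening, but nothing here excludes it, and it would let a fully nicotinic pathway give your result.

So I'd conclude only that dopamine evoked at this intensity resists this systemic dose, leaving the pathway's nicotinic dependence unresolved. Before making the test routine, repeat it at light powers giving clearly submaximal responses, and check it against local DHβE at a dose verified to suppress interneuron-evoked dopamine at the recording site.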